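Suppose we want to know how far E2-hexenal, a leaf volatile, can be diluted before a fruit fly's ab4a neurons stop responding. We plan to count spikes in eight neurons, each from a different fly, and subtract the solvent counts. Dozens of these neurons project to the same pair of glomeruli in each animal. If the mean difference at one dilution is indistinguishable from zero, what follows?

Write each neuron's response as a small mean μ plus noise of variance σ². Eight independent recordings have standard error σ/√8, so responses below roughly 0.8σ will usually fail a 5% t test. A null therefore supplies only an upper bound.

For N neurons observed together, with noise correlation ρ, the variance of their mean is σ²[1 + (N − 1)ρ]/N. Dozens of axons reduce noise greatly when ρ is small, but barely help as ρ approaches one.

This suggests measuring where they converge. Terminal imaging can indeed detect ab4a responses to E2-hexenal that averaged recordings miss, though the evidence involves one dilution and differing genotypes. The algebra does not prove that pooling is responsible, and calcium amplification might contribute.

Image specifically expressed GCaMP6f in both glomeruli with two-photon excitation at 925 nm and 11 Hz. Give ascending concentrations with interleaved solvent, each as three 500 ms pulses 45 s apart. Average ΔF/F over all glomerular pixels and pulses. Keep electrodes for firing rates, but count the dilution as detected if its signal exceeds solvent and rises with concentration.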